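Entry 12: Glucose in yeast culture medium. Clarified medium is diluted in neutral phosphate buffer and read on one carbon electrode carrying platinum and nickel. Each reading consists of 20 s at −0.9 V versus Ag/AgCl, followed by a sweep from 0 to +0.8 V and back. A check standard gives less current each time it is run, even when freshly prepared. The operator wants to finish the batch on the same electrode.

After every sweep, hold −0.2 V for 60 s in the same unstirred solution, then change samples. Platinum supplies hydroxide here, while nickel oxidizes glucose. The product, gluconate, probably clings to oxidized nickel and leaves at mildly negative potentials. Avoid the oxidative cleaning used for platinum, since even 0 to +0.2 V worsens reuse. The −0.9 V pulse does not replace the hold, which must come before it. These settings rest on limited evidence, so repeat your highest standard on separate electrodes with no hold and with holds near −0.2 V, and keep whichever gives the steadiest raw currents.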